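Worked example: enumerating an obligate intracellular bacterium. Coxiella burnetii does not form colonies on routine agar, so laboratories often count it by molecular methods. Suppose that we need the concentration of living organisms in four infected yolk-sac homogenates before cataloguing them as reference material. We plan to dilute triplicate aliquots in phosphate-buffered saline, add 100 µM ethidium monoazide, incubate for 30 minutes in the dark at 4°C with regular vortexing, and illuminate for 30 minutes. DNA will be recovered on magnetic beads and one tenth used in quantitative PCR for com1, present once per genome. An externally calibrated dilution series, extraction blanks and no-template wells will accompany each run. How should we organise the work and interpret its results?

Your final number depends on which genomes survive the dye, the extraction and the PCR, so it helps to follow them in that order. Free DNA and DNA in damaged cells should bind ethidium monoazide and drop out after illumination. Yolk could interfere, because host DNA and lipid take up dye and turbidity shades the sample. However, you are diluting, mixing and using generous dye and light. If roughly 1% of dead genomes escaped, a half-dead preparation would read only 1% high, and dead cells would have to outnumber live ones about a hundredfold to double the count. That is unlikely in well-preserved material, and a heat-killed portion of each homogenate will show the actual escape.

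The opposite error is dye entering intact cells. Incubation at 4°C limits this, so I would expect a modest loss at most. Genomes can also be left behind in poorly lysed small-cell variants or on the beads, which an external DNA curve cannot reveal. Losing half would halve your answer, so use thorough lysis and check recovery with a quantified whole-cell spike in uninfected homogenate.

I would go ahead, under the containment required for live Coxiella, running dye-treated, untreated and heat-killed dye-treated aliquots of each homogenate together. Include a second dilution to check that results scale proportionally. Multiply copies per reaction by ten and by the dilution factor, then divide by the volume of diluted sample extracted. Since com1 is single-copy, this gives genome equivalents per millilitre. Untreated aliquots give the total, and treated aliquots give the membrane-intact count, which is trustworthy when it lies at least roughly tenfold above the killed control and the blanks are clean. Catalogue it as a viable-count estimate by EMA-qPCR, alongside the total and the recovery, noting that it measures membrane integrity and is not an infectivity titre.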